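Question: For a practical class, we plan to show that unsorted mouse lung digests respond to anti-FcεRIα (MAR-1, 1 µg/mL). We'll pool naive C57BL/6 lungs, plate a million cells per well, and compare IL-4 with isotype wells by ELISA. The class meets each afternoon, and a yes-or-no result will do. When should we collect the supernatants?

Best answer: People usually fear that basophils are too scarce, but at your plating density naive digests can respond without enrichment or priming.

Your timetable suggests one next-day harvest, which is risky whenever a signal dies away before it is sampled. That can happen in these very cultures to LIF, which needs a three-hour collection. For it to spoil your class, though, your analyte would have to be short-lived, and IL-4 is still elevated 24 hours after MAR-1.

You also have the appropriate antibody. Anti-CD200R3 Ba13 at that dose can leave IL-4, oncostatin M and LIF flat, for reasons nobody knows. Experience varies among labs, and your planned isotype comparison is the check that stimulation works in yours. Stimulate one afternoon, collect the next, and score IL-4 above isotype as a response.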